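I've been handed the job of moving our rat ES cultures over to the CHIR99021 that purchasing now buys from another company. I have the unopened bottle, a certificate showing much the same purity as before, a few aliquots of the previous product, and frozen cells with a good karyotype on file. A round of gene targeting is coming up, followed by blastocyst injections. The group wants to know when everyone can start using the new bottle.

Above all, I need to karyotype a split culture, half in each product, before the new one touches our working cells. My instinct was to match the molarity and watch the colonies for a week. But a week is long enough for a different source to double the aneuploid share or worse, and the dishes could look perfectly healthy throughout. Using early-passage cells wouldn't protect us either.

So the stocks stay frozen or in the previous product. Those last aliquots are my control, and I should reserve them today and reorder if they won't stretch.

Could I just compare against the karyotype on file? No, because I couldn't then separate the inhibitor from the thaw and the extra time in culture. I'll divide a single karyotyped vial and keep every other ingredient identical, with a second thaw as a replicate if we can spare it. Both halves get at least three passages at about 48 hours each.

I'll ask someone to code the G-banded slides. Twenty spreads each would show only something gross, so I'll aim for 55, which gives about 80% power for a 25-point drop. I'll note every chromosome involved. Losses seem likeliest, but the vulnerable chromosome can vary by line.

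With p as the euploid fraction and n as the spreads scored, my 95% interval is (p_old − p_new) ± 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new]. We should agree beforehand what drop is unacceptable. I'll release the bottle only if the interval rules that out and the cells clear our injection threshold. An ambiguous interval means more scoring. A failure means going back to the previous company and to unexposed cells, since changing medium won't restore a lost chromosome.

Little is known about how often suppliers differ, so it may well pass. Either way, I'll put supplier and lot on each report, base our clone numbers on the fresh counts, and book another karyotype before injection. I'll tell the group to allow a week of culture plus scoring time.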